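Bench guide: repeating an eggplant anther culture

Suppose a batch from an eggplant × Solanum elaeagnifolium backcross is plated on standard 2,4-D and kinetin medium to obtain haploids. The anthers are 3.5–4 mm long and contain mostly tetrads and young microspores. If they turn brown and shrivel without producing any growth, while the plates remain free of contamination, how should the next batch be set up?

1. Check the stage and the type of failure first. A change to low-sucrose zeatin riboside medium helps in some of these backcrosses when correctly staged anthers produce only callus. Here the anthers are immature and have produced nothing. Clearly undersized anthers give no embryos on either medium, so the ordinary remedy of restaging applies.
2. Collect a range of bud sizes, measure the anthers, and examine a squash from each class. The aim is to find the length with the most vacuolate microspores, which is typically 5.5–6 mm in this material.
3. Harvest fresh buds of that class, checking an anther from several of them. This catches any drift between size and stage before plates are wasted.
4. Leave the medium and incubation schedule as they were. The failed batch was no fair test of either, or of the genotype.
5. Keep the donor, plate the restaged anthers on standard medium, and inspect them for embryos and callus after one month and again after two.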